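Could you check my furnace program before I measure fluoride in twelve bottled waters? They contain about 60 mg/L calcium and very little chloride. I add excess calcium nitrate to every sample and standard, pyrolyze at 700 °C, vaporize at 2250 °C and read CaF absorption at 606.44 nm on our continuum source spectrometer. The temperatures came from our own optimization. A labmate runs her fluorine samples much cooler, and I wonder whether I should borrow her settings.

Your target molecule is CaF, so calcium is your reagent, and you should keep your program.

Your labmate may be measuring GaF. That molecule forms efficiently by about 1300 °C, and heating to 1600 °C can cost roughly a fifth of the recovery in calcium-rich samples, probably because calcium atomizes and captures fluorine as CaF. You want that very reaction. The temperatures suited to GaF do not apply, and borrowing them would sacrifice most of your signal.

I would run the batch as follows.

1. Keep pyrolysis at 700 °C and vaporization at 2250 °C, with the same calcium excess in every firing.
2. Measure reagent blanks and fluoride standards that bracket the waters.
3. Fit blank-corrected integrated absorbance against concentration, and read replicate samples within the linear range.
4. Spike a representative water as your normal recovery check, and repeat a blank after the highest standard to look for carryover.

If those routine checks pass, report the concentrations as measured, allowing for any dilution.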